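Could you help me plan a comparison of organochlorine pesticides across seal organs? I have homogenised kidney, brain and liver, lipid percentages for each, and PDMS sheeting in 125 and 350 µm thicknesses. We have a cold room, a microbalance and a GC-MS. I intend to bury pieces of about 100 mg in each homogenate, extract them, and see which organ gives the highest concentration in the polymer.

PDMS picks up lipid in amounts that depend on the organ but cannot be predicted from its fat content. Expect differences of twofold or more, with perhaps 0.3% weight gain in brain and 0.6% in the leaner kidney. That lipid brings pesticide along, so simply dividing amount by polymer mass overstates results unevenly, by roughly 7% to 30%. Each piece therefore needs its own correction.

1. Weigh each cleaned, dry piece to get m. Provide enough tissue to keep pesticide depletion below 5%.
2. Equilibrate at 4 °C for seven to nine days, moving the pieces eight to ten times daily.
3. Before extracting, wipe, rinse briefly with water, dry and reweigh. The gain divided by m is f.
4. Convert the blank-corrected amount A using C = A/[m(1 + Kf)]. Use each pesticide's lipid/PDMS partition coefficient for K, or 23 as a fallback.
5. Confirm that both thicknesses agree, then compare organs within each seal.

Support for the brain–kidney pattern is limited, so include replicates and weighing blanks to see what your seals do.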